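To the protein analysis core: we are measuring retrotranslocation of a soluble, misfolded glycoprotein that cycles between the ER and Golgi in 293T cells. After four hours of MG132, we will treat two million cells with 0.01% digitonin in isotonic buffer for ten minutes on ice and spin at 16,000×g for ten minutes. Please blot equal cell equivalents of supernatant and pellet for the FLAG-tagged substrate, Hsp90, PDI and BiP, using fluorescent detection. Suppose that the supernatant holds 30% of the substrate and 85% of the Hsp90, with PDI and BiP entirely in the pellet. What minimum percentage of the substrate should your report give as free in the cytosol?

It's tempting to take the 30% as a floor, or divide by the 85% Hsp90 release and call it 35%. Both require everything in the supernatant to have been cytosolic before we added detergent, so we need to trace where this substrate can be.

It starts in the ER lumen, leaves in transport carriers, passes through the intermediate compartment and Golgi, and returns in small vesicles. Some is retrotranslocated, and MG132 lets that pool accumulate. Four hours of inhibition may also back up substrate within the secretory pathway. Anything secreted leaves with the medium and is never counted, so our denominator is cell-associated substrate.

Next comes digitonin. Hsp90 release shows that the plasma membranes mostly opened, and retention of PDI and BiP argues well against ER rupture. But those markers live overwhelmingly in the ER and tell us little about the other compartments our protein occupies. Golgi membranes contain more cholesterol and could leak, although such mild treatment makes that the lesser worry. Small carriers can also escape permeabilised cells while remaining perfectly sealed.

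Then we spin at 16,000×g for ten minutes. That brings down cell bodies with their ER, but doesn't reliably pellet small transport vesicles. Their cargo would be blotted as supernatant, and because they carry relatively little PDI or BiP, our controls could look just as clean as stated. Equal cell equivalents and fluorescent detection make the 30% accurate without establishing its location. Aggregated cytosolic substrate could be hiding in the pellet, but that opposite error can't be assumed to cancel the vesicle contribution.

We should report no minimum above zero, only that 30% is in the digitonin supernatant. I'm confident these controls can't establish a floor, though vesicle contamination is a risk of unknown size. Before assigning a free cytosolic percentage, we should spin that supernatant at 100,000×g for an hour and confirm that the substrate remaining soluble is protease-sensitive without added detergent.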